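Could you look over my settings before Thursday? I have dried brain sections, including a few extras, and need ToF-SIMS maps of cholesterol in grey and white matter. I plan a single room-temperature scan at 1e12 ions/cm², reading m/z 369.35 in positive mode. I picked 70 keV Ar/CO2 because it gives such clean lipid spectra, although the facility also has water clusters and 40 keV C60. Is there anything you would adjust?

Each count in your image comes from a molecule that was knocked out of the tissue, became charged and reached the detector at the mass you selected. Low fragmentation helps with only part of that journey. With your settings, the harsher C60 should actually give more m/z 369.35 than Ar/CO2, which may show hardly any in grey matter.

I would start Thursday with water clusters, which assist ionisation and show cholesterol in both tissues. C60 might be brightest, but some labs barely see grey matter with it.

Divide the beam energy in eV by (0.20 eV/u × 18 u) to get the water cluster size, roughly 20,000 at 70 keV. Then give untouched parts of your extra sections the same dose from each beam. Work out counts / (dose × area), averaging about five regions in cortex and five in corpus callosum. Let the cortical yield guide your decision. This check matters because the ranking is not well replicated.

If grey matter looks empty with either of the other beams, repeat with water before drawing any biological conclusion.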